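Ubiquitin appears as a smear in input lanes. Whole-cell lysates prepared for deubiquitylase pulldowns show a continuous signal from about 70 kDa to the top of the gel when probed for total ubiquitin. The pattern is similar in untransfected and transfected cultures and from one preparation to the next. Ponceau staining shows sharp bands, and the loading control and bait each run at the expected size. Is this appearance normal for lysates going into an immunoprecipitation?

Yes, that is exactly what a total ubiquitin blot of whole-cell lysate should look like. The antibody sees thousands of different proteins carrying chains of different lengths, which merge into a high molecular weight smear. Sharp Ponceau bands and correctly sized bait and loading control argue against degradation or a gel problem, so go ahead with the immunoprecipitation.

The smear also shows that conjugates are surviving lysis. Keep samples cold, work quickly and save 2 to 5% as input. Free ubiquitin, at about 8.5 kDa, often runs off the gel or passes through the membrane, so its absence is no concern.

If you want to preserve ubiquitylated substrates throughout the pulldown, add 10 to 20 mM fresh N-ethylmaleimide to lysis buffer without DTT. Leave it out if you plan to assay activity on the beads or label with a ubiquitin probe, because it will also inactivate a cysteine protease bait.

Similar patterns in transfected and untransfected cultures do not mean the enzyme is inactive, since many deubiquitylases act on too few proteins to alter the bulk signal. Judge activity on a specific substrate instead.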